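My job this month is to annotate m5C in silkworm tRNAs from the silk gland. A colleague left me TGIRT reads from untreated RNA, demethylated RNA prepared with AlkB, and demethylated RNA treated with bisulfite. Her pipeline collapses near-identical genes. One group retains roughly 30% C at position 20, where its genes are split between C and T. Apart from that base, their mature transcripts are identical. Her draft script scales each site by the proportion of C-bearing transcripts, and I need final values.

That scaling assumes the T genes only ever contribute T reads. But if their uridine is modified to acp3U, it will outlast AlkB and TGIRT will often report it as C. I would then be scaling up a copying error.

What I really observe is roughly f·m + (1−f)·e, with f the C-encoding share, m its resistance to conversion, and e the U-to-C miscall rate. Normally I would estimate f and e by separating AlkB-only reads on other differences. These transcripts have none, and I cannot use position 20 because miscalls look exactly like the C variant.

I will therefore inspect groups encoding only U at 20, without bisulfite. C calls that persist after AlkB would support the uridine explanation and give a rough guide to e. Mismatches that AlkB removes in my mixed group would suggest some m3C too.

Without a trustworthy f, I am unlikely to show a clear excess over the uridine contribution. Unless I can, the site stays out of the table, annotated as probable misincorporation. Confirming acp3U would take something like mass spectrometry.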